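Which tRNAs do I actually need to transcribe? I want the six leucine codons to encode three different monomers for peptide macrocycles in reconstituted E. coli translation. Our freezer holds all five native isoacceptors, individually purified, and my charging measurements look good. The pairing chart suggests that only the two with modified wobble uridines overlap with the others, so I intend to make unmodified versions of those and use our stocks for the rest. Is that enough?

Transcribe all five. A pairing chart ignores competitive strength, and native tRNAs can take a transcript's codon despite a mismatch, probably helped by their modifications. Evenly matched competitors divide codons more cleanly.

Use hyperaccurate S12 ribosomes as well. They won't rescue your proposed mixture, because they exclude anticodon G opposite a third-position A but let anticodon C through.

Evidence on mixed sets is thin, so check your final pool. Give equally abundant tRNAs distinct leucine isotope labels, translate one reporter per codon without recharging, and assign each codon to its dominant label, watching A-ending codons especially.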